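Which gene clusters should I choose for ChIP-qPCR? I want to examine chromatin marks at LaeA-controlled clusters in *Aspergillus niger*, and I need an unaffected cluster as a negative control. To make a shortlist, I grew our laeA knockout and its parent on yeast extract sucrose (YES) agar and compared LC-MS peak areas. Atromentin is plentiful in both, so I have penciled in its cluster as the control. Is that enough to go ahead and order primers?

People commonly sort clusters using a YES profile because production is so good there, but YES lets some pathways run without LaeA. Atromentin is one, along with asperrubrol and JBIR86. Each requires LaeA on Czapek yeast autolysate (CYA) agar, so your proposed control may belong among your targets.

Rebuild the shortlist before ordering. Grow replicate CYA plates of the parent, the knockout and a complemented strain for a week in the dark at 25 °C. Take three plugs from each, extract with ethyl acetate, dichloromethane and methanol, evaporate, and inject in methanol. Include fresh YES plates if possible, because the evidence for this bypass comes from a single lineage.

Choose targets whose products change in the knockout and recover on complementation, remembering to look for gains. Choose a control whose product is clearly present and unchanged on CYA. A compound that neither strain makes tells you nothing. Check pH too, as the knockout's poor acidification could cause indirect changes.

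Then harvest chromatin under those same conditions, since your assignments hold only for the medium tested.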